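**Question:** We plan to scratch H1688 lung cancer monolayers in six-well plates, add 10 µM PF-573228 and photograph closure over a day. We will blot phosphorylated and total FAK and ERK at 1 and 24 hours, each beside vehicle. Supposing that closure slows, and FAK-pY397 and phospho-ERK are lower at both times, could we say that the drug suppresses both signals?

**Best answer:** You are reading a drug response along a simple pathway arrow. In a living network, blocking one component can drive the next above its starting level, which misleads anyone who assumes the direction or samples only once. This very inhibitor can raise phospho-ERK in Caco-2 cells within an hour and keep it high for a day, while FAK phosphorylation and migration fall. Results are mixed across systems, so each needs checking.

Your design already contains that check. You would have measured the direction early and late in your own cells, and a fall is the known response of H1688 at this dose. Go ahead and report that the drug lowers phosphorylation of both kinases at both times and slows closure, giving phospho/total ratios relative to vehicle.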